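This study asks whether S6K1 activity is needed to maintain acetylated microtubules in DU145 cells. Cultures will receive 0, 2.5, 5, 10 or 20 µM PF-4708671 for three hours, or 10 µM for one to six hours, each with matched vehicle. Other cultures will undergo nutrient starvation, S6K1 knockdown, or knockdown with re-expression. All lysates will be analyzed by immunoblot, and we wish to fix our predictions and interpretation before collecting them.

The primary outcome will be acetylated tubulin divided by total α-tubulin, expressed relative to the same ratio in matched controls.

We predict that the drug will reduce this outcome with dose and time, resembling knockdown, whereas starvation will increase it. Although both treatments inactivate S6K1, starvation removes its Thr389 phosphate and PF-4708671 increases it. The drug may thus drain the dephosphorylated, cytoplasmic form proposed to sustain acetylation. We will neither pool these arms nor assume that drug-bound S6K1 retains its non-catalytic roles.

Every lysate will also be scored for phospho-S6 over total S6 and phospho-Thr389 over total S6K1. A drop in the former will define successful inhibition. A rise in the latter will not be grounds for exclusion.

Prior support is confined to a different prostate line, so our series must establish both direction and size here. Knockdown results will be read with S6K2 compensation in mind.

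A decrease will not be reported as proof that catalysis is required. Mechanistic claims will await drug treatment of S6K1-deficient cells, nuclear and cytoplasmic fractionation, and rescue with kinase-dead, non-phosphorylatable and phosphomimetic S6K1.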